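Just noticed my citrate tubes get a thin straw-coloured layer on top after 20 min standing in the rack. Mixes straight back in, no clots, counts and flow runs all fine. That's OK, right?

Yes, that's fine. The straw-coloured layer is plasma, which appears as the red cells settle under gravity, and a thin layer after 20 minutes is normal. Some donors' blood settles faster than others'.

Just invert the tube gently five or six times before taking each aliquot, so every run gets the same haematocrit and platelet count. Keep the tubes capped at room temperature and carry on as you are.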